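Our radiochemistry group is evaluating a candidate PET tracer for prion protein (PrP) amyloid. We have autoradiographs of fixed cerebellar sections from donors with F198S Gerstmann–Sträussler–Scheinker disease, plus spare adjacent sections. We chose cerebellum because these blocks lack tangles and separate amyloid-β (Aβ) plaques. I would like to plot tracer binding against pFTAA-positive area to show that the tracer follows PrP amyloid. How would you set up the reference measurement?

Build your reference on thioflavin S, confirmed by immunostaining. The oligothiophenes pFTAA and HS-84 work on A117V neocortical plaques, but in your tissue they may show only a halo around an unstained amyloid core. That halo is probably Aβ, which can be present without tangles or separate plaques. A convincing correlation could thus endorse a tracer that binds Aβ.

Allocate four neighbouring sections per donor to thioflavin S, pFTAA, anti-Aβ and a mid-region PrP antibody. Antibodies against either end of PrP miss the cores. Spare the dye sections formic acid, and process a known pFTAA-positive specimen with them.

With the pFTAA images hidden, outline deposits positive for both thioflavin S and PrP. Cut away Aβ halos, which thioflavin S may also show. Plot tracer binding against 100 × confirmed core area / sampled tissue area, and examine Aβ area and total PrP area separately.

Then inspect pFTAA in cores and halos, adopting it only if it recovers your outlines. The halo's identity is not firmly established and donors may differ, so check it by Aβ double labelling.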